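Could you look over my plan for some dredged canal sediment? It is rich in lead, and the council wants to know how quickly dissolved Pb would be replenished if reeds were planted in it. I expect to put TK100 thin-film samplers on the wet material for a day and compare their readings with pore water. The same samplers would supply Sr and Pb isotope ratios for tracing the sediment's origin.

Add Chelex samplers for the replenishment question. In heavily contaminated soil, TK100 reads about three to ten times more Pb than Chelex, so it could suggest a much stronger supply. Sediment may behave differently, which is a reason to check. Run both types in a stirred, pH-buffered Pb standard and correct any calibration error before blaming either resin. Then pair them in your sediment and measure pH at each face. A gap with acidification at TK100 favours Chelex, while agreement permits either. Plan on Chelex for resupply, and keep TK100 for the combined isotope work.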